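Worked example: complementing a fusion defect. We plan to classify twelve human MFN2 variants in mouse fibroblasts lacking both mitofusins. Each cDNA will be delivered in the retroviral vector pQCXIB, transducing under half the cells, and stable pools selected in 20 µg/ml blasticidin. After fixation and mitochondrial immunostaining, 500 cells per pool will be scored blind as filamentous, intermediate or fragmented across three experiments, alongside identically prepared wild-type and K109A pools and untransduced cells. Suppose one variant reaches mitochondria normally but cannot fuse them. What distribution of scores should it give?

I start from what these cells can do unaided. With neither mitofusin present, outer membrane fusion is essentially absent while fission continues, so their mitochondria are fragmented. There is also no endogenous MFN1 to partner a defective MFN2 and mask its defect, so any tubular network has to come from the introduced protein.

My main question is whether uneven retroviral expression could make shape reflect dose instead of activity. Transducing under half the cells means that most survivors carry one or two integrations, and each pool averages over many insertion sites. Because pQCXIB makes the resistance protein from the same transcript through an IRES, blasticidin also removes untransduced cells and selects against silent integrations. Expression will still vary, but to change this prediction it would have to create filaments, and more of a fusion-dead protein still gives no fusion. Too little protein could make an active variant look defective, which makes a blot useful when classifying the other variants, but this one is inactive by supposition.

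I also wonder whether the variant could still tether mitochondria and draw them into clumps that get scored as networks. That can happen with abundant MFN2, but perinuclear clusters of beads generally look different from extended tubules. It might move a minority of cells into the intermediate class, but is very unlikely to imitate wild-type rescue. The K109A pool provides a reference for how an expressed but defective protein gets scored.

I therefore expect a predominantly fragmented distribution, as a rough estimate 85 to 100 percent of cells, with a small intermediate fraction and almost no filamentous cells. It should resemble the K109A pool and untransduced cells, while the wild-type pool shifts strongly toward filamentous and intermediate scores. The assay should correctly classify this variant as failing to complement.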